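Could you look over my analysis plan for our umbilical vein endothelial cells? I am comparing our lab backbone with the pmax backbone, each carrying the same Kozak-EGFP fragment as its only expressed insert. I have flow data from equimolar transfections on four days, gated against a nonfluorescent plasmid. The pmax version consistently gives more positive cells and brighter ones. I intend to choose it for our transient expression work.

Ranking vectors directly by percent positive can mislead when their reporters differ, because even a closely related GFP may be dimmer and leave more expressing cells below the gate. Both of your plasmids carry the same Kozak-EGFP fragment in the same position, however, so that bias is absent and your ranking stands. Go ahead without further cloning. For each day, divide the lab vector's percent positive and intensity by the corresponding pmax values, then summarize those ratios across days. Since pmax leads consistently on both, use it for your endothelial work.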